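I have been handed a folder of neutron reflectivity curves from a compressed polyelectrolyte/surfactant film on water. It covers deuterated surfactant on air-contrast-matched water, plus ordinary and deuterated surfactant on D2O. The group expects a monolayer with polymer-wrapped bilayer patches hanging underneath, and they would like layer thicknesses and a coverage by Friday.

My instinct is to tie everything together, but that assumes deuteration leaves assembly alone. Patches can be plentiful in two contrasts and undetectable in the third. I don't know whether this mixture does that, so my model must let me find out.

I'll simulate each curve from zero coverage to beyond what we expect. For deuterated surfactant on D2O, I'll begin without the bilayer or its underlying polymer. Both must go, since the polymer supplies most of the patch signal there.

I can share chains, headgroups and monolayer-bound polymer, keeping one headgroup per chain, and I can share the deeper thicknesses. The deeper volume fractions get a value per contrast, zero included. Unless that clearly improves the fit, I'll tie them again. I mustn't bend the bound polymer to rescue one curve before trying this.

The low-Q surfactant excess on air-contrast-matched water will check that composition only. Any zero goes into my report as "no extended structures resolved", with a request for repeat films and ellipsometry on each composition.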